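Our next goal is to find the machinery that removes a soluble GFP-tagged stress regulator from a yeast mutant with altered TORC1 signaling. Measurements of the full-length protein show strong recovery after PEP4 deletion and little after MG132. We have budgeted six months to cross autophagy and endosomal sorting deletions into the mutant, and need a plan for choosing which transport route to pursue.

Confirm that the regulator reaches the vacuole before starting any crosses. PEP4 deletion might stabilize it through nutrient signaling, an untested possibility that could leave no transport route to find.

We will first locate the rescued GFP using CMAC staining, then check the Pep4-positive mutant for luminal signal and free GFP. Gels of extracts with and without phosphatase treatment will test whether rescue alters phosphorylation.

Crosses will proceed if protein accumulates in vacuoles and GFP release depends on Pep4. If it remains cytoplasmic, we will leave the degradation site unassigned and investigate signaling first.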